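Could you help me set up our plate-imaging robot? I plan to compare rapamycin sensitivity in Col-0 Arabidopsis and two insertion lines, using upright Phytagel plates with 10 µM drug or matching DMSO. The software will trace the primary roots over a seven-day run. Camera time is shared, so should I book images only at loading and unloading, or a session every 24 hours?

Imaging only at the start and finish is usual, but it pools inhibited and recovered days. On these plates, wild-type inhibition disappears after a day or two, so the week's total will show little effect.

Book daily sessions. For each line, divide each day's new growth on rapamycin by its growth on DMSO that day. If the ratios stay down, use totals. If they dip and return towards 1, report that course and check that the dip is large and repeatable enough to separate lines. If so, try comparing their early responses in one shared window, probably the first 24 or 48 hours.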